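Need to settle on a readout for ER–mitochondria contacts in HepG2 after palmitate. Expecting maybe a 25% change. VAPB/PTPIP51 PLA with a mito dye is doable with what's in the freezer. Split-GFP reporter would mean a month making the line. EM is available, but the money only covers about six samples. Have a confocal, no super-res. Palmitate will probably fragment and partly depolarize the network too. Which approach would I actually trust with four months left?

I'd trust EM for the claim, and use PLA to choose the condition and back it up. A 25% change is close to PLA's run-to-run variation, and its signal also depends on VAPB and PTPIP51 abundance. EM measures the gap directly and lets me correct for fragmentation.

- In month one, I'll book the EM and pilot 200 to 400 µM palmitate for 6 to 24 hours against matched BSA, choosing a condition with little cell death.
- For PLA, I'll replace the dye with a TOM20 counterstain from a third species or directly conjugated, since depolarization would shrink a dye-based mask. MitoTracker Red CM-H2XRos can also lower spot counts, perhaps unequally if palmitate reduces its uptake. I'll check once that the TOM20 stain leaves counts unchanged in both conditions. I'll collect z-stacks of about 50 cells per condition in four or five experiments and report spots per mitochondrial volume. I also need single-antibody controls, a PTPIP51 knockdown and blots for both partners.
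- By month two, I'll submit three independent control and palmitate pairs for EM, fixed in the dish with 2.5% glutaraldehyde. I'll score about 20 cells and at least 100 mitochondrial profiles per sample, blind, for the percentage of perimeter within 30 nm of ER. Contacts per mitochondrion would shift with fragmentation alone.
- That leaves month three for analysis and month four for repeats.

The statistical n is still three, so EM could miss a real 25% change. I'll fix the gap cutoff beforehand and show each pair with the overall confidence interval. Fixing spare dishes from every PLA experiment costs little and gives me matched backups.

I'll skip the stable split-GFP line, because complementation is essentially irreversible and can stabilize contacts or hide a decrease. If the antibodies fail validation or the EM queue is too long, transient transfection of a short-range SPLICS reporter is my fallback. Ordinary confocal colocalization can't resolve these gaps.

If both methods agree, I can report a change in contacts. If only PLA moves, I can only claim altered VAPB/PTPIP51 proximity.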